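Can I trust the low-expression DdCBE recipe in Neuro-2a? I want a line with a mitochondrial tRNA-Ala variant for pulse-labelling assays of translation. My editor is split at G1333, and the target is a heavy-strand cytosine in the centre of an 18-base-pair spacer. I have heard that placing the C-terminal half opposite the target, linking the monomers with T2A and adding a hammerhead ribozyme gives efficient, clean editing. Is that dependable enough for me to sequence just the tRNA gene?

Use the recipe, but sequence the whole mitochondrial genome. Without it, in 3T3 cells, the wrong orientation lowers target editing, and strong two-plasmid expression pushes stray editing to several to about fifteen times background. Stray changes in other tRNAs or rRNAs could mimic your translation defect.

In those cells, T2A or the ribozyme alone brings the mean to about 1.5 times background or less, and together they reach background. You pay with two- to threefold less target editing. I would expect something similar in Neuro-2a, but would want to see it in my own cultures.

Your likely winner has G1333-C on the light-strand TALE. Transfect both orientations and sequence the target after a week. Make the better one with T2A and with 3′K19 between the stop codon and polyadenylation signal, then compare it with the standard version and untreated cells. Adopt it if mean and worst-site off-target editing both drop.

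If heteroplasmy is too low, express it stably for at least four weeks. That usually gives over 80% in 3T3 cells, although some editors do less well. Resequence, and take a clean, highly edited line into labelling.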